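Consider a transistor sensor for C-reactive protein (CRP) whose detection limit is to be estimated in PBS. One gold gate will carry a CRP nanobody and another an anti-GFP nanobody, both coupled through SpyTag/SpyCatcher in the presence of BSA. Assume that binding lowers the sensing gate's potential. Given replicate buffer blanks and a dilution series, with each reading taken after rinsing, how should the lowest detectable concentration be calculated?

The conventional calculation compares sensing minus control with blank noise, but it assumes that protein leaves the control unmoved or moves both gates equally. On this anti-GFP surface, nontarget proteins raise the potential despite BSA.

At concentration c, let binding contribute −b(c), nonspecific sensing changes n(c), and the control rise r(c). The difference is

D(c) = −b(c) + n(c) − r(c).

In blanks, all three terms vanish, so blanks cannot measure r. With protein present, D can be negative even when b is zero. Averaging leaves this bias intact, so r and n must be made small experimentally.

Lysozyme conditioning is not yet validated for CRP sensors. Compare fresh, PBS-soaked and lysozyme-soaked controls from one batch, after repeated blanks and after CRP and rinsing, and keep the simplest preparation that stays quiet. The first remedy to try, on both gates, is 10 nM lysozyme in 1× PBS overnight at 4 °C.

Once controls are quiet and sensing gates respond to CRP but barely to unrelated protein, D ≈ −b. Calculate T = mean control response − 3 × its standard deviation, and report the concentration where the sensing curve crosses T.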